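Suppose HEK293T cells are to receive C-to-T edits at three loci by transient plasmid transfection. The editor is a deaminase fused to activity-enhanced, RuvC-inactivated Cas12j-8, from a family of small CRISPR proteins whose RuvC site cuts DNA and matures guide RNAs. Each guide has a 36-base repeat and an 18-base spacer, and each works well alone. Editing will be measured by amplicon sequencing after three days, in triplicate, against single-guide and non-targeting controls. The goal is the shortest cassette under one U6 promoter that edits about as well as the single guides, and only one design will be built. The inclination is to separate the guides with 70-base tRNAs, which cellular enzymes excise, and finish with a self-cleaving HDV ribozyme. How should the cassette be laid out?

Three repeats and three spacers come to 162 bases. Two intervening tRNAs add 140, and HDV adds roughly 70, so your inclination more than doubles the length. The case for paying that price is that inactivating RuvC should also disable guide maturation. What matters, though, is whether editing needs the guides cut apart by the editor.

Binding a repeat and cutting beside it are separate steps. The inactive protein should still grip each hairpin and position the adjacent spacer for pairing. Your spacers are already 18 bases, so they need no shortening, provided the flanking RNA can trail outside the protein. Cellular nucleases may also trim exposed RNA while bound guides stay protected. Lost processing therefore need not mean lost editing, although crowding could weaken the middle guide.

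Would one uncut transcript have to reach three loci at once? It would not, because U6 makes many copies, each of which can serve a different target, and edits accumulate over three days. Sharing the editor among three guides could lower efficiency and resemble a processing defect, but tRNAs would not relieve that competition. At the far end, U6 termination leaves only a short uridine tail, as it does on ordinary single guides, so HDV has little to fix.

Could the readout flatter a poor array? Sequencing errors and guide-independent deamination also produce C-to-T calls, but your non-targeting control captures both. Each locus has its own amplicon and single-guide comparison, so a strong guide cannot conceal a weak one.

I would build the bare array: U6, three consecutive repeat-spacer units and a terminator, without tRNAs or HDV. Check that the junctions create no run of four or more thymidines, and keep your weakest guide out of the middle. I am moderately confident, around two chances in three, that it will edit about as well as the singles. The remaining risk is that this editor tolerates flanking RNA less well than I expect.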